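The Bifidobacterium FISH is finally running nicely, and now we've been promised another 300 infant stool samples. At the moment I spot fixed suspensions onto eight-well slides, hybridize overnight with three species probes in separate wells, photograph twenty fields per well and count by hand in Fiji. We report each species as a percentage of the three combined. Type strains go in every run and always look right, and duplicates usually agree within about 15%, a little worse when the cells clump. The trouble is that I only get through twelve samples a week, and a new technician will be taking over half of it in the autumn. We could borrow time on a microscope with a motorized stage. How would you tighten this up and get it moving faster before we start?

I'd put all three probes in one well with different fluorophores, such as Alexa 488, Cy3 and Cy5. That cuts your fields by two thirds and gives percentages from the same cells.

- Check that they share a formamide concentration, hybridizing the most stringent first if not. Test bleed-through with single type strains, and try three hours against overnight.
- Borrow the motorized stage, autofocus on DAPI, and count with one fixed Fiji macro, aiming for 500 to 1,000 labelled cells per sample.
- Reduce clumps with brief, gentle sonication and thinner spots, since software undercounts them.
- Add the genus probe Bif164 to every sample, in a fourth colour or second well, since type strains won't reveal missed cells or other species. Report species as percentages of that count, leaving any shortfall unassigned.

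Before switching, compare about 20 previously counted samples, including clumpy ones, and have the technician count the same set blind. Store new fixed samples in 1:1 ethanol and PBS at minus 20°C for batching.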